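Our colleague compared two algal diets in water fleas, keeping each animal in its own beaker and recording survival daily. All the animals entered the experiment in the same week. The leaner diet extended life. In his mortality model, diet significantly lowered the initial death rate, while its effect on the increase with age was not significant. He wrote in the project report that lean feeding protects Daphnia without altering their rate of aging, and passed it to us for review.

Neither half of that interpretation is established. An unchanged aging rate requires a narrow interval around zero, which a nonsignificant test does not guarantee. More importantly, even the significant baseline effect may belong only to this batch. Unusually few early deaths on the lean diet would lower the fitted Gompertz baseline and steepen the slope, possibly hiding slower aging. A later batch could reproduce the survival advantage yet assign it to the other parameter, and his present intervals contain no information about that variation.

He should rewrite the report around Kaplan–Meier curves and the Cox hazard ratio. Baseline hazard and doubling time, ln(2)/b for slope b, can appear together with intervals as descriptions of these animals.

To classify the diet, he should start fresh cohorts from separate cultures and fit each from the first day of feeding. For each parameter, he can compare diet effects with z = (effect₁ − effect₂)/√(SE₁² + SE₂²). A label is earned when comparable effects keep pointing the same way. This concern rests on a small body of mouse evidence, so his repeats must show how stable Daphnia are.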